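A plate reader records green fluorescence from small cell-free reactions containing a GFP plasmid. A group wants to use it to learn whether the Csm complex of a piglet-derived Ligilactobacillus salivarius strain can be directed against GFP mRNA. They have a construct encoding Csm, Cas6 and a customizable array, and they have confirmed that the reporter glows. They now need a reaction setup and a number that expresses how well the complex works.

Begin with what a well accumulates. Mix alone gives background B. A nontargeting reaction gives N = B + G, where G is the signal from all the GFP made. A targeting reaction gives T = B + fG, where f is the fraction of expression remaining. Rearranging gives f = (T − B)/(N − B).

Thus f measures how much protein production escaped under those particular conditions. One might expect making Csm beforehand to lower f, as it does for Cascade. Instead, it can push f to about one, and normalization cannot recover repression that never occurred. Csm may struggle to keep pace with fresh transcripts as extract ages, although this is untested.

Therefore, add all plasmids together, using 1 nM effector construct and 0.5 nM reporter, and read from time zero for 16 hours at 29°C. A late target can also leave f near one, so include several early targets with flanks that cannot pair with the crRNA tag.

These defaults rest on few systems and guides. Once a guide represses, check other schedules or positions against matched nontargeting reactions.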